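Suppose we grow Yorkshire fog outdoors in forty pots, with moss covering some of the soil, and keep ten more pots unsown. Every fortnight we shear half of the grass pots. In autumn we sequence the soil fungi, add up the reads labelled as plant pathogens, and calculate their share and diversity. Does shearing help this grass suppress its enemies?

Remember what that label means: the genus typically attacks some plant. A shift in the total can come mostly from one taxon, and that taxon could be living on our moss.

So list the guild's most abundant variants and find which respond. Take out the dominant responder, refit both share and diversity, and report both versions. Watch the effect sizes, because an effect can lose significance without disappearing. Then verify the leading names and read up on their hosts. Our unsown pots can't identify a host, as they may also differ in shade, moisture and moss cover.

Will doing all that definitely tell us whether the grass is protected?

No. It shows how much rests on one taxon, but DNA alone doesn't demonstrate disease. The pattern is known from sweet vernal grass in one soil, so our pots need their own check.

If the effect holds among plausible pathogens of Yorkshire fog, go on and test defences. If it fades, report it as mostly that taxon's response. Where its host is doubtful, start by examining grass and moss separately for infection before saying anything about protection.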